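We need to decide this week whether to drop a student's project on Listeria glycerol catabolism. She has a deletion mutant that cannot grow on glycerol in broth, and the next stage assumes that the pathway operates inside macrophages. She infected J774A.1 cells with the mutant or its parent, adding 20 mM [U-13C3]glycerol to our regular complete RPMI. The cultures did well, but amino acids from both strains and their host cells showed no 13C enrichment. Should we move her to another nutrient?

Hold that decision, because this experiment could not distinguish an idle pathway from an undelivered tracer. Regular RPMI has 11 mM glucose, and just 2.5 mM can wipe out labelling from glycerol in this system while the cultures thrive. Your unlabelled host cells point towards that problem.

Have her raise the macrophages with glucose as before. At infection, she should wash them into glucose-free RPMI supplemented with 2 mM glutamine and 20 mM [U-13C3]glycerol, and keep glucose out thereafter. Collect both infections after only about six hours, since prolonged deprivation damages the host. Run glucose-fed parent flasks with tracer too. They provide a baseline for viability and bacterial counts, and they check the glucose effect, for which evidence is still slim.

Then measure host and bacterial enrichment separately. Continue the project if the parent clearly exceeds the host and the mutant's labelling falls by roughly tenfold or more. That shows the pathway can operate inside cells, though glucose withdrawal may exaggerate its contribution. Reconsider if the host labels but the parent does not. If everything stays blank, troubleshoot delivery.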